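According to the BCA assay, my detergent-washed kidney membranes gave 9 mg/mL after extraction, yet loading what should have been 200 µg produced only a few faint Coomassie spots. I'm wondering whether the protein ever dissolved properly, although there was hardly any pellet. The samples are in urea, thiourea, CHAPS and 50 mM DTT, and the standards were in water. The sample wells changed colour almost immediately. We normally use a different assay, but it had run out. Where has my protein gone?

Most of that protein was probably never there. BCA measures the reduction of copper, and both DTT and thiourea interfere strongly, giving colour without any protein. Your water standards didn't correct for that, so you loaded far less than 200 µg. The instant colour is the giveaway, and the tiny pellet suggests the extraction worked.

To confirm it, add BCA reagent to extraction buffer alone, which should change colour just as quickly. That background is too large to subtract reliably, so measure the samples again in one of these ways:

• Bradford is my first choice. Dilute samples about tenfold and put the same amount of extraction buffer in the standards and blank.

• The Pierce 660 nm assay or a precipitation-based assay such as 2-D Quant also works, with the latter better for dilute samples. Reducing-agent-compatible BCA kits aren't designed for this buffer.

• If you have no other assay yet, run a few volumes on a minigel beside a lysate of known concentration and compare whole-lane Coomassie staining. Don't heat samples containing urea.

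If the true concentration is low, precipitate with methanol and chloroform, then redissolve in less buffer without overdrying the pellet. Start with more membranes next time and save the detergent washes for a gel, since they can remove much of the protein. If material is scarce, SYPRO Ruby or silver staining will give a good pattern from about 50 µg.

Only if a valid assay shows plenty of protein would I suspect losses at the strip. In that case, clean up the sample to remove salt and leftover wash detergent, and stain the strip after the second dimension to see whether protein stayed behind.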